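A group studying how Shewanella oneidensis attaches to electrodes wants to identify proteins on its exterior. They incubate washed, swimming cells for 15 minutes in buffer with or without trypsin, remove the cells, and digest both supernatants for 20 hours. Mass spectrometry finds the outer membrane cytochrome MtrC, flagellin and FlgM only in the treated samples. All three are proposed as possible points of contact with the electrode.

Classify the hits as surface-anchored, secreted or cytoplasmic before accepting any as a contact candidate.

Question 1. Which proteins should stay on the list?

MtrC and flagellin should stay, because they have independently known attachments to the cell. FlgM is a soluble regulator that can be exported through the flagellum. Report it as showing protease-dependent recovery, with surface location unestablished.

Question 2. Would a secreted protein not also appear in the digested control?

It need not. Washed cells may yield almost no detectable exported protein during a short incubation without trypsin. The enzyme might stimulate export, free cell-associated protein or produce peptides that survive handling better. Digesting the control cannot restore protein that never reached it, so subtraction leaves such proteins among the apparent surface hits.

Question 3. What should the group check next?

They should see whether FlgM tracks ribosomal proteins and elongation factor Tu, which would suggest lysis. Evidence for protease-dependent recovery is limited and may not extend to Shewanella, so they should also immunoblot pellets and supernatants from both treatments.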